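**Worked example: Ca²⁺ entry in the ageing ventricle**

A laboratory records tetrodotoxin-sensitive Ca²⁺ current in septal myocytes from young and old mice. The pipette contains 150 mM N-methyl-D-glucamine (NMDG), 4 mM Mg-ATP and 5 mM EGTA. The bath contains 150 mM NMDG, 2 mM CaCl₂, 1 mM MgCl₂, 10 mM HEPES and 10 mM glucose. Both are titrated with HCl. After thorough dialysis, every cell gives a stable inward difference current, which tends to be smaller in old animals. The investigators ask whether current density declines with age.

The main cation in the pipette is NMDG⁺, which does not permeate Na⁺ channels. This determines how the records can be read. When a cell in Na⁺-free solution is filled with Cs⁺ or K⁺, those ions flow outward through the channels under study. Their current is also tetrodotoxin-sensitive, so it offsets Ca²⁺ entry in the subtracted record. Here, neither the salts nor the titrant supplies such ions, and the cells are well dialysed. Ordinary subtraction is appropriate, and no correction or new solution is needed.

The comparison proceeds in the standard way.

1. Use sweeps collected from a holding potential of −100 mV, with test pulses spaced 5 mV apart between −90 and −25 mV. This range limits the contribution of L-type channels.
2. Pair each control sweep with its counterpart in at least 10 µM tetrodotoxin, confirming that leak and access resistance remained steady.
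3. Subtract the drug record from the control record and measure the inward peak.
4. Divide by the capacitance of that cell. Myocytes often enlarge with age, so raw amplitudes are unsuitable for comparison.
5. Verify the identity of the current in representative cells. Holding at −50 mV should abolish it, whereas 100 µM Ni²⁺ and 1 µM verapamil should spare it.
6. View the individual current–voltage curves, then average them by age. Compare the whole curves with an analysis that recognises that cells from one mouse are not independent.

If density is consistently lower in the older group, the straightforward conclusion holds: these cells have less tetrodotoxin-sensitive Ca²⁺ current per unit membrane under the recording conditions. The measurement does not establish a change in channel composition, which would require separate evidence.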